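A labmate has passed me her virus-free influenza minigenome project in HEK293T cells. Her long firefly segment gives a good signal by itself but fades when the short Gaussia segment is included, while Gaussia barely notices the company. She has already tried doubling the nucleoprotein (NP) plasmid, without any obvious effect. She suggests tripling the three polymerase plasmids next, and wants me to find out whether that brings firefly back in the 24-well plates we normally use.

Her NP test only shows that NP was sufficient at the old polymerase dose. Tripling polymerase by itself could lower both signals, firefly most, so my main candidate is to triple all four plasmids together. NP becoming scarce is a plausible but unproven explanation, and the evidence comes from one system, so I need my own replicated pilot.

I will set up baseline, triple NP, triple polymerase and triple both, filling to equal DNA with empty vector. Each gets firefly-only, Gaussia-only and mixed wells.

For output, I will divide every raw signal by the matching baseline signal. For balance, I will calculate R = (mixed firefly / mixed Gaussia) / (firefly-only / Gaussia-only) within each condition. An R below one favours Gaussia.

If R climbs, I must look at all four readings, because a collapse in the firefly-only wells can raise it with no recovery at all. Firefly near background would also make R unreliable. I will tell her that firefly is back only to the extent that its raw counts increase in the mixed wells.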